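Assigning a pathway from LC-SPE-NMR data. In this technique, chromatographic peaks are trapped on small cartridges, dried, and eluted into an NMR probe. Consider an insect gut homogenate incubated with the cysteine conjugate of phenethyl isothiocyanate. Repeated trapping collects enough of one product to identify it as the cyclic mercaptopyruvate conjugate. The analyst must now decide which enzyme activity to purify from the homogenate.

The spectrum describes what reached the probe. During chromatography and solid-phase trapping, a 4-amino analogue can change spontaneously into this hydroxy compound. Since the analogue still holds the cysteine nitrogen, assuming transamination may send the analyst after the wrong activity.

Begin by injecting fresh, briefly incubated samples into an LC-MS without trapping, alongside substrate-free blanks. Here the calculated [M−H]− values are 281.042 for the amino form and 282.026 for the hydroxy form, which should elute later on reversed phase. Compare these runs with the cartridge eluate to see whether one peak has replaced the other.

Then incubate substrate made from [¹³C₃,¹⁵N]cysteine. A gain of four daltons in the earlier peak, against three in the later one, shows nitrogen retention and points toward oxidation of the amino group. Test for oxygen dependence before purifying protein. An aminotransferase becomes the better target when the amino form never appears and turnover requires a keto acid.

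The conversion is documented only for sulforaphane metabolites from one beetle, and its rate is unknown, so each new system needs these checks.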